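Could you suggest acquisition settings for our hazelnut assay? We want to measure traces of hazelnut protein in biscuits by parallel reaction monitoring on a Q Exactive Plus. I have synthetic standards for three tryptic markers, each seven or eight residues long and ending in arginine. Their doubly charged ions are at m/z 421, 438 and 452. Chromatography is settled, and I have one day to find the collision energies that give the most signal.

Enter direct collision energy (CE) values and make your first injection at 10, the lowest the instrument allows. Peptides like yours usually do best at 10-12. Converting the customary normalized collision energy (NCE) of 27 gives about 20-22, so a search around that value would probably miss the best settings entirely. Short peptides with a mobile proton cleave easily, and the surplus energy probably destroys useful fragments.

1. Raise CE by 2 per injection until signal clearly falls. An occasional peptide prefers more energy, so follow each separately.
2. Plot the areas of up to about ten strong fragments, singly and summed. You may see only a decline. In that case, record the maximum as lying at the instrument limit, since the true optimum could be lower.
3. Spike the standards into hazelnut-free biscuit digest. Pick an interference-free quantifier for each and set CE from that fragment's curve, keeping enough qualifier signal for ion ratios.
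4. Finish by comparing your choices with NCE 27 in triplicate.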